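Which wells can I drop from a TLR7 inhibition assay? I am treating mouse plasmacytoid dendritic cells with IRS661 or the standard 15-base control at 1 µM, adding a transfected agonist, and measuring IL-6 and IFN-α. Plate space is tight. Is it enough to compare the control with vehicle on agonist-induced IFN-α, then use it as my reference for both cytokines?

That control can leave agonist-induced IFN-α unchanged while raising IL-6, and it can induce both cytokines alone. Your shortcut could therefore exaggerate inhibition.

Switch to an equimolar scramble of IRS661 with matching length, composition and backbone. Test vehicle, scramble and antagonist in medium, with transfection reagent alone, and with complexed agonist, measuring both cytokines everywhere. Accept the scramble only if it stays at baseline without agonist and matches vehicle with agonist. Evidence on either control is limited, so keep all nine conditions and repeat them in independent cultures.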